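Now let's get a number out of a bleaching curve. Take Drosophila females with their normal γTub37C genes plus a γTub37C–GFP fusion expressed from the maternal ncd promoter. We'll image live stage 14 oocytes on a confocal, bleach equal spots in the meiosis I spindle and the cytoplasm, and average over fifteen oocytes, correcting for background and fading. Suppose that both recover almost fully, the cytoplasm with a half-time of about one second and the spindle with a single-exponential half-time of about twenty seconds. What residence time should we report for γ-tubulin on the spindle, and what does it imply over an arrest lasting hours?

Recovery after bleaching reflects both diffusion into the spot and replacement of bound molecules. Here the cytoplasm recovers twenty times faster than the spindle, so transport contributes little. Repeated rebinding could slow recovery, but explaining the whole difference that way would require roughly twenty times more bound than free protein. The single exponential favours a simple exchange-limited reading.

The ncd promoter could supply more fusion protein than the native gene does. At steady state, however, exchange-limited recovery is governed by the dissociation rate, and extra free protein mainly enlarges the fast component. To change the answer, excess protein or the GFP tag would have to make a different kind of binding dominate. Nothing in the single slow phase suggests this, although the measurement strictly describes the fusion.

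The bleaching light could also damage the spindle, and GFP can return from reversible dark states. Damage would tend to leave incomplete recovery, while dark-state return should also appear in the identically bleached cytoplasm. Neither plausibly accounts for nearly complete, slow recovery confined to the spindle.

The dissociation rate is therefore ln 2 divided by 20 seconds, or about 0.035 per second, and the mean residence time to report is about 29 seconds, roughly half a minute. This apparent residence time includes any loss through microtubule turnover. About 95% of the bound pool exchanges within 90 seconds, giving roughly 120 turnovers per hour. Over an arrest lasting hours, spindle γ-tubulin is renewed hundreds of times, with little evidence of a stably anchored fraction.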